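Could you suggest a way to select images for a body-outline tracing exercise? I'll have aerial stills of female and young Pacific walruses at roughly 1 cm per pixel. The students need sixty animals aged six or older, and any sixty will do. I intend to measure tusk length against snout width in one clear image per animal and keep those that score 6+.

Your plan will work as it stands. Single stills cause trouble when you need fine age classes or a herd's age proportions, because assignments often shift between frames and animals scored at 4–15 years tend to come out young. You only need the animals you keep to belong in the broad 6+ group, and a walrus placed there by one acceptable still nearly always stays there on another view. Passing over a few eligible animals costs you nothing when any sixty will do. Measure each clear image once and stop at sixty.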